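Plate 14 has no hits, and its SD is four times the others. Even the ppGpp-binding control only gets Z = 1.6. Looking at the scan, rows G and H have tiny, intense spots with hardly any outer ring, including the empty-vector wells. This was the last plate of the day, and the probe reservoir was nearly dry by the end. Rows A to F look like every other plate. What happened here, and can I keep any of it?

Rows G and H almost certainly got too little probe solution as the reservoir ran dry. That leaves a small volume of viscous lysate that barely wicks, so the label stays in the center and reads as bound, even with empty vector. Those 24 false highs inflate the SD and flatten every Z score, including your control's.

You can probably keep A to F. Mask G and H entirely and rescore using the median and scaled MAD (1.4826 times the MAD) of the remaining sample wells. The spread should match the other plates, and the control, if it's in A to F, should return to its usual score. If it sits in G or H, treat the rescored rows as provisional. Check spot diameter and total counts too, particularly in row F, since the shortfall may have started there.

Count G and H as untested and repeat them from fresh lysate aliquots, with a positive control and several empty-vector wells. If the spots are still tiny with the full probe volume, the lysates themselves are too viscous, so add DNase with magnesium or dilute them twofold. If the rescored control stays low, repeat the whole plate.

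Next time, make up about 20% extra probe plus the reservoir's dead volume, and flag undersized spots before calculating any plate statistics.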